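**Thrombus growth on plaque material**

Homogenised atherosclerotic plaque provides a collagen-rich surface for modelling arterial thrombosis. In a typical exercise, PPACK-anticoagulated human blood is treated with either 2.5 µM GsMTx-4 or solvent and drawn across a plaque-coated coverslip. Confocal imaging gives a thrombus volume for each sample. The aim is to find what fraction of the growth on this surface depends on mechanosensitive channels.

These volumes arise from several platelet pathways, including calcium entry through ATP-gated P2X1 channels, which remain functional in whole blood. At 2.5 µM, GsMTx-4 weakens P2X1 calcium responses by about 40%, so the solvent comparison can exaggerate the role of mechanosensing.

Prepare two further samples from the same blood. Block P2X1 fully in both with 1 µM NF449, and add GsMTx-4 to one. Calculate 100 × (1 − volume with both drugs/volume with NF449 alone). Report this as the percentage of thrombus volume sensitive to GsMTx-4 when P2X1 is blocked.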